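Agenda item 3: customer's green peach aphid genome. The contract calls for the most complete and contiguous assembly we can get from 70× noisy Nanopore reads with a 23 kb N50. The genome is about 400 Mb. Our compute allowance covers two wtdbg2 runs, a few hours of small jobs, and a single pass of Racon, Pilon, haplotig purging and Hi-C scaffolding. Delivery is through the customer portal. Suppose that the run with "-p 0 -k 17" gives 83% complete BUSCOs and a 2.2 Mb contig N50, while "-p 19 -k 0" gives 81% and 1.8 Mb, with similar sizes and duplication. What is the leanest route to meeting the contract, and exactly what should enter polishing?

It is tempting to keep the run with the better numbers and discard the other, so first consider what those numbers mean. Unpolished Nanopore contigs contain small insertions and deletions that disrupt gene prediction. Both BUSCO scores should rise with polishing, and a two-point gap says little about which assembly holds more of the genome. Similar sizes and duplication also suggest that neither is inflated by extra haplotypes relative to the other.

Now look at how the runs differ. One finds overlaps using ordinary 17-mers, while the other uses homopolymer-compressed 19-mers, which ignore errors in the length of single-base runs. They will probably break in partly different places, so the assembly with the lower N50 can still span gaps in the better one. Polishing will not make those joins, and Hi-C links contigs across gaps without supplying the missing sequence. Since the contract asks for the best contiguity we can get, that information is worth using.

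Can we afford it? Aligning two 400 Mb assemblies with nucmer and joining them with quickmerge should fit within the few hours for small jobs. Merging through overlaps does not double the genome as concatenation would, and purging is already planned for leftover redundancy. The real risk is a false join through a repeat, which our long reads at 70× can usually expose. Merging must come first because we only get one polishing pass, and it needs to cover sequence from both sources.

Run quickmerge with the "-p 0 -k 17" assembly as the backbone and "-p 19 -k 0" as the donor. Require long, unique overlaps, and break new joins that lack spanning reads. Send that single merged assembly through Racon, Pilon, purging and Hi-C scaffolding, then deliver through the portal. I am fairly confident contiguity will improve, though completeness may change little.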